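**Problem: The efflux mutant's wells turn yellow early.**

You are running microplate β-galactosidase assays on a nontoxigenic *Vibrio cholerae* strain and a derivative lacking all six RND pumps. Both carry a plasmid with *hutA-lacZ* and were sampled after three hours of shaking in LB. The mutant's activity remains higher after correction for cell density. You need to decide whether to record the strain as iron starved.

Most people would first add iron and watch for the activity to drop. Expect it to drop whether or not the cells were starved. Pump loss activates CpxR, an envelope stress regulator that induces *hutA*, and 500 µM iron turns that response off as well as favoring Fur repression. Knocking out vibriobactin synthesis also turns it off.

Set up a different plate instead. Assign rows to the parent, the pump mutant and their respective Δ*cpxR* derivatives. Assign columns to fusions for the Fur targets *hutA*, *irgA*, *tonB1* and *vibF*, and for the Cpx target *cpxP*. Sample at equal mid-log densities and divide each pump mutant's activity by that of its pump-intact partner. On a control plate, check responsiveness after an hour in about 130 µM dipyridyl, alone or with equimolar iron.

Record Fur derepression if several Fur fusions remain elevated in the Δ*cpxR* pair. More likely, only *hutA* and *cpxP* will be high, and both increases will require CpxR. In that case, record Cpx activation without evidence of iron starvation, and specify that the finding applies to mid-log growth in LB.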